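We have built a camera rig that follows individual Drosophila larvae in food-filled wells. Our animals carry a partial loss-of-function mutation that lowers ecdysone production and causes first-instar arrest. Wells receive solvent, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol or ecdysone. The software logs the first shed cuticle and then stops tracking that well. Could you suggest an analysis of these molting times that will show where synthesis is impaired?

The standard analysis would compare time to first molt against solvent, but that event is too easy to trigger. Your mutant retains some function, and extra sterol can push a generally weak pathway through one molt. Even precise timing could therefore make cholesterol supply look responsible when it is not.

Change the stopping rule so that recording continues through day 5 at 25°C. Export each animal's highest instar and size, verifying some by their mouth hooks. Check that ecdysone brings plenty to the third instar. Then, for each plate, subtract the solvent group's third-instar fraction from every treatment's fraction, and divide each precursor's remainder by ecdysone's.

Plot these ratios in pathway order with their variation between plates. If cholesterol approaches one and those larvae go on to develop normally, investigate uptake or trafficking. An abrupt step up to one marks the last limiting conversion. A ramp suggests reduced activity throughout synthesis. Evidence for that reading is limited, and compounds may decay differently in wells, so test it by measuring biosynthetic transcripts in isolated ring glands.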